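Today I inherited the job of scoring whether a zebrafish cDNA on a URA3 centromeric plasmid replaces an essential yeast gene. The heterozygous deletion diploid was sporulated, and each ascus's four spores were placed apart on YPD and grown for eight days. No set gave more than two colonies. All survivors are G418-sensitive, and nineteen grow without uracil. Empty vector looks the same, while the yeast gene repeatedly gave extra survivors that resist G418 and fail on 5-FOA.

A hasty negative would overlook real rescue if it rested on bulk haploid-selection plates, where background can mask weak growers. Labs differ on how often that happens, so such negatives need checking by dissection. But my spores were already separated on nonselective medium, with time for small colonies to appear. Nineteen wild-type plasmid carriers imply that enough deletion spores received the cDNA, and both controls behaved. I'll take the result at face value and record "does not complement" for this construct, with no further dissection.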